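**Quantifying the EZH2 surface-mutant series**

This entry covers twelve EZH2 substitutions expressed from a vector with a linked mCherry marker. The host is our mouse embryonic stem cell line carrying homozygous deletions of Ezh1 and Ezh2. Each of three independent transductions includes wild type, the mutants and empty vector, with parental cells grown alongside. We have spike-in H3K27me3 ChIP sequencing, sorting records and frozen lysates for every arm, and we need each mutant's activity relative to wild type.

Use empty vector as 0% for this series. That choice can mislead in cells where EZH1 rises after EZH2 loss and falls again on rescue, because the unrescued arm then has background the others lack. Such cells need a catalytically dead rescue as zero. Our host has no Ezh1 gene, so this compensation cannot occur and the existing arms are sufficient.

1. Check the sorting records for matching mCherry gates, and blot EZH2 beside the parental lysate. Expression should be similar across constructs and near the endogenous level, since a shortage of protein can pass for poor catalysis.
2. Test PRC2 assembly by co-immunoprecipitation with SUZ12 or EED. Flag unstable or non-assembling mutants, because their scores cannot be read as measures of catalysis alone.
3. Choose one set of target regions from the parental profile and use it throughout. Calling regions separately would score each mutant on different sites.
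4. Sum the spike-in-normalized signal over those regions to obtain S. The spike-in preserves global differences that scaling by read depth would hide.
5. Inspect the controls. Empty vector should sit at assay background, and wild type should restore the mark to roughly the parental level. A narrow span between the two makes every percentage noisy.
6. Calculate **activity (%) = 100 × (S_mutant − S_empty)/(S_WT − S_empty)** within each transduction, so that batch differences do not enter the comparison.
7. Report the individual values with their mean and spread, and state the host genotype and baseline. Readers need both to compare these scores with other work.
8. Describe mutants near zero as having no detectable activity in cells. A defect in nucleosome contact can give that result with an intact active site, so assay free histones before assigning a cause.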